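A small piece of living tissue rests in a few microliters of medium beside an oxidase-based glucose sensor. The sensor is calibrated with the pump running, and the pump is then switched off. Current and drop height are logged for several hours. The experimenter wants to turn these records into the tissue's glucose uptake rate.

Three processes shape the trace.

First, glucose disappears. Assuming a well-mixed drop and first-order consumption, its amount is g = g0·exp(−kt), where k combines the enzyme's constant kE and the tissue's kS.

Second, the enzyme's share becomes hydrogen peroxide, the species actually sensed. With nothing flushing it away, its amount obeys dp/dt = kE·g − kP·p. Whenever production exceeds clearance, current can climb although glucose is falling, and ordinary calibration underestimates uptake.

Third, evaporation concentrates everything. Multiplying background-subtracted current by the remaining volume fraction, V/V0, undoes this. Solving the peroxide balance shows that the corrected signal equals a·exp(−kP·t) + c·exp(−kt).

Whether you need this expression depends on the apparatus. Run tissue-free drops and an enzyme-free electrode under your actual conditions. If they reveal substantial peroxide, determine kP from a stationary peroxide-only solution and fit for k. Estimate kE as calibration slope divided by Faraday's constant and V0, assuming a thin coating that captures half its peroxide. Uptake is then (k − kE)·g.

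The reconstruction lacks independent validation, so check it against a chemical glucose assay.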